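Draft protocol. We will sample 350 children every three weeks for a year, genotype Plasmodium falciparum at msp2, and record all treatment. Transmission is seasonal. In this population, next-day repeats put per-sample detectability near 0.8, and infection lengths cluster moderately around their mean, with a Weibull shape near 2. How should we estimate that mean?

Comments. Reconstructing continuous histories from intermittent, single-marker samples can mislead when the same type can return from a hidden reservoir. In vivax, models use liver relapses to split long infections, shortening the estimate. Falciparum has no dormant liver stage, so its model offers no such route. Its duration is generally recovered unless detectability is low or the shape is small, and neither applies here. The standard analysis is appropriate.

1. Model genotype acquisition, detection and Weibull durations with mean d, shape k and scale d/Γ(1+1/k).
2. Centre the detectability prior on 0.8.
3. Sample infection and clearance times jointly with the parameters by MCMC, allowing for treatment and prophylaxis.
4. After routine model checks, report the posterior mean duration and its credible interval.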